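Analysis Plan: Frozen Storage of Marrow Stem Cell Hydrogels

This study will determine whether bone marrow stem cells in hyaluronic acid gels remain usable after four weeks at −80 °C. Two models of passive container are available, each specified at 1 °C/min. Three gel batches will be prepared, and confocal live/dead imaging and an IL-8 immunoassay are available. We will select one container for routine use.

**Cooling will be verified first.** Matching specifications can conceal roughly threefold differences in cooling time. Each loaded, sealed container will undergo four complete runs, including equilibration, with a probe logging a medium-filled dummy vial every two minutes. We will plot the curves and report 30 °C divided by the minutes between −10 and −40 °C. Containers well above 1 °C/min will be insulated and retested. Load, starting temperature and position will then be fixed.

**Selection will rest on recovery at 96 hours.** Next-day viability can remain high in cells that subsequently secrete less, stop growing or die. Each batch will be divided between both containers and unfrozen controls. We will assess dead fraction, spreading, IL-8 and total cells after 24 and 96 hours of culture. Total cells will equal density times measured gel volume, to account for shrinkage. Acceptance requires stable viability, renewed growth and accumulating IL-8, which may remain below control levels.

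**Conclusions will be limited to these conditions.** This design cannot separate cooling rate from other container differences or identify an optimal rate.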